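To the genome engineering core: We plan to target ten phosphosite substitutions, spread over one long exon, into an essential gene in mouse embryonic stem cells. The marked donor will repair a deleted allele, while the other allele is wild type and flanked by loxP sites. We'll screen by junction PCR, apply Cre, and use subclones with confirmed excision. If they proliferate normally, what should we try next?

Reply: Incomplete Cre action would be most people's first suspect, but your confirmed subclones exclude it. Consider instead that separated mutations must be installed while a normal copy is still available. In yeast, some can be erased under those circumstances, probably by repair or recombination with that copy. Your floxed allele is present throughout targeting and might serve as such a template. This is only a suspicion for your cells, but a restored site could hide a real requirement for phosphorylation.

Correct targeting doesn't prove that all the substitutions were retained. Send us DNA from the final subclones of several independent integrants, and we'll sequence the entire coding region, which should reveal any losses. Count missing substitutions as untested. When sites keep reverting in yeast, the remedy is a centromeric plasmid that avoids integration at the locus. For your cells, we would instead try a separate mutant transgene, sequenced after excision and compared with a wild-type transgene expressed at a similar level.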